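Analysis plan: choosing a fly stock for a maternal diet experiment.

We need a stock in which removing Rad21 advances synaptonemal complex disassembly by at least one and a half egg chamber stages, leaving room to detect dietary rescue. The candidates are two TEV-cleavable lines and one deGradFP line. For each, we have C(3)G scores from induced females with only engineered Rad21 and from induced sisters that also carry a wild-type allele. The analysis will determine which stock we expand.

Both scored groups lose Rad21 from assembled complexes. Although one gene copy normally suffices, destroying incorporated subunits can produce about half the full shift, so subtracting the sisters' scores could disqualify a suitable stock.

Before choosing, we will score females of each target genotype that lack the protease or degrader. Each shift will be their disassembly stage minus that of matching induced females. The threshold will apply to engineered-only females, with induced heterozygotes reported as partial loss. Because laboratories disagree about this intermediate effect, we will check it in every candidate.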